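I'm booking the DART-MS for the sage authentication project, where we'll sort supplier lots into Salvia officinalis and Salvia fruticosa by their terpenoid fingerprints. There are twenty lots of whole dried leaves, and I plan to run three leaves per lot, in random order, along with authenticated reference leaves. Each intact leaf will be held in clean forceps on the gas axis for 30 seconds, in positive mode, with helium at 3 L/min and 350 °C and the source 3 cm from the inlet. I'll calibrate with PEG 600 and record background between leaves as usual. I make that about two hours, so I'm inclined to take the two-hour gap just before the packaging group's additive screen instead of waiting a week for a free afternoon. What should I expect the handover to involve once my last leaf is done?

Sixty leaves at 30 seconds each means half an hour of heating sage directly in front of the inlet, before you count the references. Sage is covered in oil glands, and a whole leaf carries far more material than the instrument needs. Holding it on the gas axis sends much of what comes off towards the inlet.

The volatile compounds, such as cineole and camphor, should clear fairly quickly. I'm more concerned about the heavier diterpenoids, triterpenoids and waxes, which can desorb at 350 °C, condense on cooler surfaces around the inlet and then bleed off slowly. Dried leaves may also shed hairs and scorched fragments that lodge there and keep releasing material.

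Clean forceps take care of transfer by handling, and PEG calibration is routine. Random order and backgrounds between leaves should keep gradual buildup from masquerading as a species difference. However, recording a background removes nothing from the hardware. The packaging group would inherit the deposit, and its ions could fall in the same mass range as their plasticizers, slip agents and antioxidants. Accurate mass would distinguish many of them, but a high, drifting background could still spoil their blanks and obscure weak signals.

So I would expect the handover to involve cleaning, and a few minutes of hot helium may well be insufficient. That could mean cooling the interface, cleaning the inlet cone and any ceramic transfer tube, reheating, and checking blanks and calibration. I'm fairly confident you will see persistent carryover. I'm less sure how long it will take to clear, but I would allow an hour or two, and possibly longer. Your two-hour estimate already gives you under two minutes per leaf and leaves no room for this.

I'd wait for the free afternoon. Arrange with the instrument manager to include inlet cleaning in your booking, and save a blank before the first leaf so that you can confirm the background has returned to that level before handing over.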